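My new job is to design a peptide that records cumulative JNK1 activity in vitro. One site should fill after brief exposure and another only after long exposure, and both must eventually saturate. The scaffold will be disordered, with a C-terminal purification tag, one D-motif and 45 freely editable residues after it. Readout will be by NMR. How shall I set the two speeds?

I need two different rates from an enzyme anchored to one flexible chain. It is tempting to use the chain as a ruler, but a floppy one may bring near and far points to the enzyme almost equally often. If I space out two identical sites, they could fill together, giving me the same short recording range twice.

For JNK1, the useful controls about 13 to 43 residues downstream appear to be the acceptor and its flanks, with distance contributing little. Serine is the quicker acceptor. Putting a site upstream would slow it greatly, but it might never saturate. These rules have had mixed support in other labs, so I need my own calibration.

I will start with serine at 20 and threonine at 35, each followed by proline, in matching flanks. After assigning peaks with alanine mutants, I will fit both curves to 1 − exp(−kt). I want a rate ratio near 10, which leaves the slow site 21% filled when the fast one is at 90%. If I fall short, I will vary the threonine's flanks, remeasure, and confirm that it reaches about 95% by 3/k_slow.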